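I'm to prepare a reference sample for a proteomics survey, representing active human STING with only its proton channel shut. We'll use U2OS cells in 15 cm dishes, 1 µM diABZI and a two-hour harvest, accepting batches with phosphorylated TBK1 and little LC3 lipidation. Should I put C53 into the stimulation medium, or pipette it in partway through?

Every difference between this reference and agonist alone will be charged to one molecular activity. If the inhibitor also interrupts a coupled process, that process's effects go on the same bill. Honey researchers meet this with catalase: added to remove peroxide, it can also blunt antibacterial methylglyoxal, making peroxide look too important.

My coupled process is STING's movement from the ER. C53 supplied with agonist can trap it in puncta ahead of the Golgi, so changes that merely require transport would enter our list as channel-dependent. Worse, those puncta activate TBK1 and yield little lipidation. A trapped batch would pass both acceptance tests.

I'll therefore add C53 partway through. Since other groups' results are mixed, I'll compare both schedules on coverslips first. Half-hourly STING and GM130 staining after agonist alone should put the Golgi peak near 60 minutes. C53 goes in at that peak, before LC3 puncta, and stays until harvest. I'll also add a third acceptance test: confocal evidence that STING reached the Golgi and then left.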